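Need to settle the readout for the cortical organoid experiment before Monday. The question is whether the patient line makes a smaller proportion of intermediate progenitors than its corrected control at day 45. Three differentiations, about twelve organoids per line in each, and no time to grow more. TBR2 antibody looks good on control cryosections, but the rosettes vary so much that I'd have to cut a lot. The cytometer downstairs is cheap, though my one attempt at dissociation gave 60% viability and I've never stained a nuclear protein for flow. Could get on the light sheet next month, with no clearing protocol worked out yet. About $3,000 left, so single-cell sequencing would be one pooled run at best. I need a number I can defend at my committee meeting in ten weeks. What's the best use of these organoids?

I'd use cryosections with systematic sampling. Your antibody already works there, whereas flow risks selective cell loss at 60% viability, clearing could eat your ten weeks, and one pooled sequencing run would drain the budget with little replication.

- Fix everything at day 45 in 4% PFA, using your working conditions, and sink in 30% sucrose. Embed four organoids per block to reduce cutting.
- Section eight per line per differentiation at 14 to 16 µm, keeping the rest in reserve. Take five or six evenly spaced levels from a random start, which averages out rosette variation.
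- Stain both lines together for TBR2, PAX6 and DAPI. Check FOXG1 on adjacent sections, since lost forebrain identity would also lower TBR2.
- Tile whole sections and count blind in QuPath, excluding necrotic cores by a preset rule. Validate against hand counts in both lines.

Make TBR2-positive nuclei over all viable nuclei your primary readout, summed per organoid. Show the three paired differentiation means, with the effect size and confidence interval. Your n is three, so a subtle difference may remain unresolved.

Allow four weeks for cutting and staining and three for imaging and analysis. Count the first block early, and bank the intervening sections so you can add levels if the estimates are noisy.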